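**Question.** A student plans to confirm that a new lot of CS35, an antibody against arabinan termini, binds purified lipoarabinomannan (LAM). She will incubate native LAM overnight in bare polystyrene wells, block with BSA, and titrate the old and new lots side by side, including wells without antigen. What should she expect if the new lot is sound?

**Model answer.** Nonspecific sticking could imitate binding, but the antigen-free wells would reveal it.

The assay relies on a single type of site, and chemical groups on such sites can make a target seem scarce. Succinate esters probably do this to LAM, since removing esters with alkali lets a CS35/A194-01 sandwich saturate with much less antigen. For native material to be the poorer choice, however, the stripped material must still be retained in the well, as it is by a capture antibody.

Her wells are bare plastic. Adsorption probably depends on the anchor's fatty acids, which alkali also removes, and deacylated LAM performs worse in this format. Native LAM coats the wells and retains enough free termini to bind CS35.

She should coat with native LAM as planned. She can expect signal that rises with antibody concentration, well above the antigen-free wells, and similar curves for both lots.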